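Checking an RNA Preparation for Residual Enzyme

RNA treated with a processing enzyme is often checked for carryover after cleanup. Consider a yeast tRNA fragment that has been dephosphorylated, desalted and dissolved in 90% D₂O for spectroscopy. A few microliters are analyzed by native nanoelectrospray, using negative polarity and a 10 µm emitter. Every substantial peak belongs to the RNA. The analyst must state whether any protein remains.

A contaminated preparation could give this same spectrum. In negative mode, D₂O can push protein signals into the noise, most likely by distributing them among numerous sodium adducts. RNA, neutral polysaccharides and extremely acidic proteins are largely spared, so strong RNA peaks offer no assurance that an enzyme would be seen. Desalting does not remove the risk.

The essential control is an aliquot in H₂O at equal concentration, sprayed through an opening of equal size. For each solvent, acquire both polarities from one emitter without retuning, and repeat the measurement. Divide the signal-to-noise of the strongest protein peak in H₂O by its value in D₂O. A much higher quotient in negative mode, accompanied by more sodium adducts, identifies solvent suppression.

To improve detection in the deuterated stock, use an emitter near 1 µm, add ammonium acetate, or apply roughly 100 V of in-source activation, depending on the instrument. Recovery will be partial. Because the effect is documented for only a few proteins, spike a control with the enzyme to establish what you could detect before reporting its absence.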